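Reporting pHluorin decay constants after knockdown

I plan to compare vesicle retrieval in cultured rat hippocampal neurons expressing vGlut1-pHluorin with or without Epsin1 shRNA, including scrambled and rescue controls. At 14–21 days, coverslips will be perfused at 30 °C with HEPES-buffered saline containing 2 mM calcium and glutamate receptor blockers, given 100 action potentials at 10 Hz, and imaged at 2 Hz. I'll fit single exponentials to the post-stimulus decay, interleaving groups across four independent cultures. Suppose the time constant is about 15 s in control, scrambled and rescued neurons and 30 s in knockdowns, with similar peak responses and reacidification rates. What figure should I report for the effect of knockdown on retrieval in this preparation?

Let's start with what pHluorin senses, which is pH. It goes dark only after it has been both internalised and reacidified, so slow acidification could imitate slow retrieval. If retrieval were unchanged, we would need an acidification step that normally takes a few seconds to lengthen severalfold. Our similar reacidification rates rule that out.

Could we simply be giving the retrieval machinery more work? A larger exocytic load can prolong the decay, but the peaks match, so there is no sign of the large difference we would need.

We might also lose signal through bleaching or through reporter diffusing out of the bouton. Both are usually modest with vGlut1-pHluorin under these conditions, and a loss shared by all groups would tend to shrink the difference. Without a real knockdown effect, we would expect about 15 s everywhere. Instead, only the knockdown slows, and rescue restores it.

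We can therefore report that Epsin1 knockdown slows retrieval about twofold, with the decay constant rising from about 15 s to 30 s, equivalent to a 50% lower apparent rate constant. We should give the confidence interval across cultures and specify 100 action potentials at 10 Hz and 30 °C.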